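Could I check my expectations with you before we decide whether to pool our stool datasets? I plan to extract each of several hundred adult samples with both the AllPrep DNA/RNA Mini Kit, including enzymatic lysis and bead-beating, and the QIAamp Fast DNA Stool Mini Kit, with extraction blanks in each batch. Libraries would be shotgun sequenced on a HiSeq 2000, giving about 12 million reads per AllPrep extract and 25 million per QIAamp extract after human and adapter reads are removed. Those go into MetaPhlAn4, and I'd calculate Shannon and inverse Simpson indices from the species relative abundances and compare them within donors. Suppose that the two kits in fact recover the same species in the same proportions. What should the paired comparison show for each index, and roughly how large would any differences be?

If I imagine this comparison misleading us despite clean blanks, the step I'd suspect is sequencing depth. The QIAamp libraries get about twice the reads, so MetaPhlAn4 will detect some rare species in them that it misses in the AllPrep libraries. Blanks can't reveal that, and pairing won't remove it, because it always favours the same kit.

How much abundance could those species carry, though? At 12 million reads, I'd expect the detection limit to be roughly a few thousandths of a percent. If the deeper library gains 30 species at 0.003% each, they total about 0.1% of the community. That raises Shannon by roughly 0.01, against typical values of 3 to 4 in natural log units. Inverse Simpson depends on squared abundances, so the newcomers matter only through renormalization, adding about 0.2%. To shift Shannon by 0.1, the missed species would need to total more than 1%, which is unlikely in adult stool at this depth. Richness would be noticeably affected, but these indices are dominated by species that both libraries measure well.

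So I'd expect both indices to agree closely within donors, with mean differences of roughly 0.01 or at most a few hundredths for Shannon, and under 1% for inverse Simpson, slightly favouring QIAamp. Individual pairs will scatter more. Several hundred pairs could make that tiny offset statistically significant, so I'd judge it by size, and subsampling to equal depth should remove it. A shift of tenths in Shannon would point to a real difference in recovery.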